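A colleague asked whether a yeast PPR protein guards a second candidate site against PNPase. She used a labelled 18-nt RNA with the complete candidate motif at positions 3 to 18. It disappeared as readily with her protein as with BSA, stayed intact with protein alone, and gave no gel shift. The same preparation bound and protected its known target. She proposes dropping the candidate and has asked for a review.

Her reading is sound. False negatives can arise when a 3′ tail lets PNPase engage and then apparently dislodge a bound protein. That is why a first test should leave only 0–1 nt after the site and score full-length survival. Her motif already ends at the final nucleotide, so there is no tail to blame and nothing to redesign. Because results with PNPase differ among labs, failed protection needs a binding check on the same RNA, which she has done. She can report no detectable binding or protection under these conditions and move on.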